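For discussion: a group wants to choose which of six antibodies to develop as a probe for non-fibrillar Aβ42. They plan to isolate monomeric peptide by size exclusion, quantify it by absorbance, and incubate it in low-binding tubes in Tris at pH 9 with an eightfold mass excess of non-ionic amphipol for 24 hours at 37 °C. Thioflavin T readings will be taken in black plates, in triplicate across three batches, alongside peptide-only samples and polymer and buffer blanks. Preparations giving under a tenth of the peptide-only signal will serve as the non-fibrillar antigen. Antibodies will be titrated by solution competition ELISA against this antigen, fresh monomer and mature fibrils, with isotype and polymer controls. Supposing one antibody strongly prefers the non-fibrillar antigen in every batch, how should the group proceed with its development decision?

What the antibody's preference means depends on what the antigen tubes contain. Size exclusion provides a defined starting material, three batches address preparation variability, and solution competition avoids much of the distortion caused by adsorbing peptide to plastic. The polymer control should expose binding to amphipol alone. The comparison with fresh monomer also makes simple recognition of unassembled peptide unlikely.

The weaker step is defining the antigen as non-fibrillar solely by low thioflavin T fluorescence. An eightfold excess of amphipol could coat fibrils, block dye binding or sequester the dye, lowering the signal while fibrils remain. A polymer blank measures background fluorescence and cannot reveal that suppression. Alkaline conditions also weaken the dye's response, although the matched peptide-only samples partly account for this. Short or poorly ordered fibrils may fluoresce weakly in any case. An antibody could thus prefer short, dispersed fibrils over mature clumps simply because more epitopes are accessible, and this would repeat in every batch.

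Even if the material is truly non-fibrillar, the polymer may have determined its structure. Amphipols wrap hydrophobic surfaces and could stabilize an assembly, or a bound monomer conformation, that scarcely exists in ordinary solution. The antibody might also recognize a surface formed jointly by peptide and polymer. Either possibility would pass the polymer-only control while producing a probe with little use in biological samples.

The group should treat the antibody as a provisional lead and make development conditional on two checks. First, characterize the actual antigen without the dye, using electron microscopy alongside size exclusion with peptide recovery measured, to establish that it is predominantly non-fibrillar. Second, repeat the competition at physiological pH against structurally verified Aβ42 oligomers prepared without amphipol, with monomer and fragmented fibrils at matched peptide mass. If the preference survives, development is reasonably well supported. Until then, one can be confident that the antibody prefers this preparation, but there is a substantial risk that it lacks the intended conformational specificity.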